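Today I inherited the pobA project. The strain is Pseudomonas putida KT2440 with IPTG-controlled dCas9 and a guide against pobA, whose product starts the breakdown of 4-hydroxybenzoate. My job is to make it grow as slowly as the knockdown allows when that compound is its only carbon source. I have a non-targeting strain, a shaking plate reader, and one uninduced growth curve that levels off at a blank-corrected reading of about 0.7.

My instinct is to put IPTG in the medium so that repression starts early. But these cells need PobA to begin growing at all. Induction during lag might hand the culture to whichever cells repress it least. That explanation is unproven, but letting growth start first can nearly halve the minimum rate, so I will plan around that.

First, I will wash an uninduced exponential preculture of each strain, dilute to OD600 0.1 in 4-hydroxybenzoate medium, and load 180 µL per well, with medium blanks. The reader will run at 30°C and measure every 15 minutes.

The crucial step is to induce as soon as ln(OD) starts rising linearly. Lag varies, so I must watch the live curve. I also need log2(plateau OD / induction OD) above three, to let existing PobA dilute. With a plateau of 0.7, that means a corrected plate reading below about 0.087. Cuvette values will not do for this calculation.

At that point I will add 20 µL of 2.5 mM IPTG, giving 0.25 mM, and give uninduced wells water. The run will last at least 24 hours in total. I should expect little change for a doubling or two, and a very stable enzyme could need more than six.

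For analysis, I will take slopes of ln(blank-corrected OD) in short sliding windows. I will compare the lowest post-induction slope with the earlier rate and with the induced non-targeting strain at similar density, so that running out of substrate cannot pass for knockdown. One overall fit or a final OD could hide the effect.

Support for this schedule comes from a single guide against another target, so some wells will get IPTG at inoculation. Others will get glucose too, which should rescue a purely catabolic block. If neither schedule slows growth, I will try stronger dCas9 expression.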